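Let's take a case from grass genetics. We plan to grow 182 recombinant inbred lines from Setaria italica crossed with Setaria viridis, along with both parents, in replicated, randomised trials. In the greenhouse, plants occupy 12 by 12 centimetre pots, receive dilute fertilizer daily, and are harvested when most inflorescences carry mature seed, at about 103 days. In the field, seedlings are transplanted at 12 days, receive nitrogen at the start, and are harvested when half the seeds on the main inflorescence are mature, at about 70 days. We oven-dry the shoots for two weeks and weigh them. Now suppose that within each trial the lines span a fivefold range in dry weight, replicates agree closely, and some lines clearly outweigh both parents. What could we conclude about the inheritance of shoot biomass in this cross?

My first thought is that the greenhouse plants grow for about 33 days longer, which could explain much of any weight difference between the trials. Pots and fertilizer differ too, so I couldn't assign that difference to one cause. But the fivefold range occurs within each trial, among randomised lines under the same harvest rule. Extra time in the greenhouse cannot account for that, or for lines outweighing parents grown beside them.

I also wonder about maturity, since later-flowering lines may build more shoot. That could contribute substantially, but flowering time is itself inherited. It would be one route by which genes affect biomass, and would matter mainly if I claimed that the heavy lines grow faster.

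Could those heavy lines just show hybrid vigour? Recombinant inbred lines retain little heterozygosity, roughly a few percent or less, so that is unlikely to explain a clear, repeatable advantage over both parents.

I would conclude that shoot biomass at harvest has a strong genetic component in this cross, with high broad-sense heritability within each trial, because differences among lines far exceed those among replicates. The lines that outweigh both parents show transgressive segregation. Most likely, several loci contribute and each parent supplies some alleles that increase biomass, although interactions between loci could also play a part. The population is well suited to QTL mapping. Whether the same lines and loci come out on top in both settings would need a comparison of rankings and mapped effects.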